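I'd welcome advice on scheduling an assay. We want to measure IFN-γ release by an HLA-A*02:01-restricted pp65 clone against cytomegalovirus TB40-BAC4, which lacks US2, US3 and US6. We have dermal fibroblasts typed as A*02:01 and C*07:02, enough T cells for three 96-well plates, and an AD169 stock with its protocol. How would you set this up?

Before borrowing that protocol, ask how much of its success belongs to the strain. Laboratory lineages pick up extra activities that can conceal how powerful another gene is. In fission yeast, a gene that kills spores not inheriting it can seem harmless because the stock has acquired an antidote.

Here the underestimated gene is probably US11, an inhibitor of antigen presentation that TB40-BAC4 retains. AD169 has no need of an antidote if, as seems likely, its unusually large pp65 supply is displayed before inhibition sets in. Extrapolating from it could cost you all three plates.

When T cells first meet TB40-BAC4 targets at 48 hours, this pp65 response can be at background. Neither the three missing genes nor IFN-γ pretreatment guarantees otherwise. Labs get differing results, though, and engineered T cells present throughout can respond, so spend one plate on a pilot. Compare addition at 0, 24 and 48 hours at a fixed dose, then multiplicities of 0.1, 1 and 5 at a fixed time. Include uninfected, peptide-loaded and AD169-infected targets, plus an HLA-C*07:02-restricted IE-1 clone as a recognition control. Read test supernatants undiluted, and if only the controls respond, try higher-avidity pp65 effectors before scaling up.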